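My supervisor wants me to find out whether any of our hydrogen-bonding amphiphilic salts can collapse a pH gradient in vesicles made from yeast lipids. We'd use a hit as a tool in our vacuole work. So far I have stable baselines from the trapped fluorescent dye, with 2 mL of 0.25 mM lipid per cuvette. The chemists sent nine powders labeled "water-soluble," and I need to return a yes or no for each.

Water is the tempting solvent, but could I trust a "no" from it? These molecules are likely to self-associate, and some salts of that kind register on a chloride electrode from DMSO stocks but not from plain water. With a pH readout like mine, some are about as potent from 95:5 water/ethanol as from DMSO. Both assay and solvent differ there, so the cause is unresolved, and results elsewhere are inconsistent.

My default will be 5 mM in undiluted DMSO, delivered straight into the stirred cuvette. For 10 mol%, I need 0.10 × 0.25 mM × 2 mL / 5 mM, or 10 µL. Anything quiet gets larger aliquots until the corresponding DMSO control starts dissipating the gradient.

To learn whether solvent matters here, I'll also run three salts from water and from 95:5 water/ethanol, holding dose and vesicle batch constant and subtracting blanks. No aqueous negative becomes a "no" without a DMSO run, and my table gets columns for stock solvent and concentration.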